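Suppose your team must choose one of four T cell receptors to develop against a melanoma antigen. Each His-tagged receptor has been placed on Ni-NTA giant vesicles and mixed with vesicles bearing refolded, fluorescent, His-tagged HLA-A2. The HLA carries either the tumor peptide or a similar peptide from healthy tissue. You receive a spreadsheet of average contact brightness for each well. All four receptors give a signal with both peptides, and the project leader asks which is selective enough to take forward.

Measure each peptide-HLA preparation with no receptor present before you rank anything. Refolded, labeled class I molecules can pull vesicles together and concentrate between them on their own. A well average includes those contacts, so a selective receptor can look cross-reactive and an inactive one can look useful. If the two HLA batches differ in stickiness, even the apparent peptide preference may be wrong.

First, prepare each protein alone at the loading used in the screen. If you are starting afresh, try 1.25–2.5 pmol on roughly 1.6 µg of lipid in 200 µl for 30 minutes. Include CD58 alone to show you a negative, and CD58 vesicles with CD2 vesicles to show you a positive.

Second, convert brightness to enrichment. Subtract background, and divide the mean contact intensity by the sum of the two vesicles' free-membrane means. Overlap alone scores 1, which is about what a lipid dye should read. An HLA-only score above that reveals self-binding. Compare means over at least three preparations.

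Third, rerun the mixtures with the receptor vesicles in a second color, using a lipid dye if necessary. Keep HLA–HLA contacts apart from HLA–receptor contacts, and rank the candidates on the latter. You want strong enrichment with the tumor peptide and little with the healthy one. The spreadsheet cannot supply this, because averaging erased who was touching whom.

Fourth, test your favorites in cells. Note existing patches beforehand, thin out the vesicles for uniform coats, and normalize each cell contact to that vesicle's own free membrane, away from other vesicles. Check that enrichment and ZAP70 recruitment fall with a known weaker peptide on the same HLA. A self-binding batch can still serve here.

Our knowledge of this behavior rests on one laboratory's work, and its cause is unsettled. Your own receptor-free wells tell you how much it matters to this decision.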